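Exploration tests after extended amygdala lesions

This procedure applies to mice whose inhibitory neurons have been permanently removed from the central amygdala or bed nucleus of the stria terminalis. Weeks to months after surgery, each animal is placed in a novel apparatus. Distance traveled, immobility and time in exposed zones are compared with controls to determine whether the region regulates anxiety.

A quick reading could count seizures and postictal suppression as anxiety. Epilepsy can develop a month or two after this surgery.

1. Obtain home-cage EEG from both groups to establish baselines.
2. Continue EEG, with synchronized video, through transfer and testing, because novelty may trigger attacks. Evidence for this is slight, so compare home and test recordings.
3. Inspect pauses for spikes or large discharges followed by flattening, since appearance alone misleads.
4. Analyze behavior including and excluding seizures and their recovery periods to reveal their contribution. Whatever remains may still reflect chronic epilepsy.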